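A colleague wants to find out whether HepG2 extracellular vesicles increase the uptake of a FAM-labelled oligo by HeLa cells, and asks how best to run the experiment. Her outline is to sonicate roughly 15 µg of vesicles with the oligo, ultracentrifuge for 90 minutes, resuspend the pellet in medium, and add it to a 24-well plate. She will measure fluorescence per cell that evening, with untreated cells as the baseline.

Nearly all the oligo signal that such a small HepG2 prep gives on capture beads disappears after one ultracentrifugation. Your outline could therefore give a negative result even if the oligo had associated with the vesicles. Please make two changes. First, leave out the spin, unless you have verified that your signal survives it, and pipette the whole sonicated mixture onto the cells. Second, add wells of free FAM oligo at the same final concentration. Wash and fix both sets alike, and report how far the vesicle wells exceed the free-oligo wells.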